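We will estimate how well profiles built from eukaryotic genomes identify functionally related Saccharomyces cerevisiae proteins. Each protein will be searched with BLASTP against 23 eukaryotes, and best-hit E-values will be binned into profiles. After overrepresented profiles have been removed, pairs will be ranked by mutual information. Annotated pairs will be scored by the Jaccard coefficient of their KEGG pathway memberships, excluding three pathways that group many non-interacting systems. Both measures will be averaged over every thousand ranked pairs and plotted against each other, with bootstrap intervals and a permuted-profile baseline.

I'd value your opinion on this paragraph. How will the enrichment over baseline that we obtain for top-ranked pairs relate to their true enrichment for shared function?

Phylogenetic profiling ranks protein pairs by how similarly their conservation varies across genomes. KEGG plays no part in that ranking and serves only as a separate measure of shared function. Permuting the profiles breaks their connection to function while leaving the scoring scheme unchanged, so the top pairs and the baseline are judged by the same standard.

KEGG does omit real relationships, and some pairs scored as unrelated would be linked in another annotation scheme. That lowers absolute Jaccard scores, but it lowers the baseline too. As an illustration, if KEGG captured half of the true overlap, means of 0.20 and 0.02 would become 0.10 and 0.01, and the enrichment would still be tenfold. To understate enrichment seriously, KEGG would have to miss relationships much more often among top-ranked pairs than among background pairs. Nothing here suggests that. Profiling is best at finding conserved pathways gained or lost as units, which KEGG covers well. Scoring only annotated pairs also prevents uncharacterised proteins from being counted as failures, and excluding the three broad pathways avoids awarding credit for loose groupings.

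The fold enrichment you obtain should therefore be a reasonable estimate of the true enrichment for shared function among the annotated proteins analysed, in the pathway sense you have defined. If the profiles are informative, mean Jaccard scores will be highest in the bins with the greatest mutual information and decline towards the permuted baseline, with the bootstrap intervals indicating how far down the ranking the signal persists. The design suits its stated purpose, and the paragraph can stand.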